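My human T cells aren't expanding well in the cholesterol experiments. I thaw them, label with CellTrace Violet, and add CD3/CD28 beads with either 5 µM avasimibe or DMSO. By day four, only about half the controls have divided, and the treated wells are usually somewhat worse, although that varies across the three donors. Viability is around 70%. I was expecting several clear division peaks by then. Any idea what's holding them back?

My best bet is stress from labelling straight after thawing. Your controls are struggling too, so fix that before interpreting avasimibe.

1. The cells may need recovery time. Rest them overnight at about 2 million/mL, then recount, aiming for over 85% viability.

2. Labelling may be too harsh. Try 1 to 2 µM CellTrace Violet for 20 minutes at 37°C, then quench with five volumes of complete medium.

3. Stimulation may be weak. For Dynabeads, use one well-resuspended bead per live T cell, with 100,000 cells per round-bottom well and 30 to 100 IU/mL IL-2. If these are PBMCs, purify the T cells, since monocytes engulf beads.

4. DMSO may be too high. Keep it at or below 0.1%.

With one donor, compare rested and freshly thawed cells, each with and without dye, and add no-DMSO and labelled, unstimulated wells. Check CD25 at 24 to 48 hours, then live counts and division on days four and five, since thawed cells can lag. Low CD25 suggests weak stimulation, while poor growth only with dye implicates labelling. If everything struggles, try fresh cells to test your frozen stocks.

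Once controls divide well, titrate avasimibe from 0.3 to 5 µM, as 5 µM may itself slow proliferation.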